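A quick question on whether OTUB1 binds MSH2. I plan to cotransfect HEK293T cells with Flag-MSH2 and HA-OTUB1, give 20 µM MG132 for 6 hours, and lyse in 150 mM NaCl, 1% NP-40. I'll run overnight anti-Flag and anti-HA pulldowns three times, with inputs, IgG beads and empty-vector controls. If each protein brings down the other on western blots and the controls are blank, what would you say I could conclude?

Let's follow the proteins from expression to blot. We start with abundant tagged copies, which could drive an association that is rare at native levels. That limits how far we extrapolate, but abundance alone does not make any two proteins coprecipitate, and both can reach the nucleus, so an encounter is plausible.

Next, MG132 builds up ubiquitinated protein. Since OTUB1 binds ubiquitin chains, it might catch MSH2 through those. If that dominated, we would expect the HA pulldown to recover mainly shifted or smeared MSH2, so a normal-sized band argues against it.

We then lyse gently and incubate overnight. Some chromatin-bound MSH2 stays in the pellet and weak complexes dissociate, but those losses mainly threaten a negative result. Bridging partners can stay attached, and proteins can meet in the lysate. Finally, the blank IgG and empty-vector lanes make sticking to beads or antibodies unlikely.

With reciprocal recovery, we can conclude that tagged OTUB1 and MSH2 specifically associate in extracts of MG132-treated HEK293T cells, which is good evidence for an interaction. To extend that to native proteins, we would do an endogenous pulldown without MG132, and to claim direct binding, we would test purified proteins.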